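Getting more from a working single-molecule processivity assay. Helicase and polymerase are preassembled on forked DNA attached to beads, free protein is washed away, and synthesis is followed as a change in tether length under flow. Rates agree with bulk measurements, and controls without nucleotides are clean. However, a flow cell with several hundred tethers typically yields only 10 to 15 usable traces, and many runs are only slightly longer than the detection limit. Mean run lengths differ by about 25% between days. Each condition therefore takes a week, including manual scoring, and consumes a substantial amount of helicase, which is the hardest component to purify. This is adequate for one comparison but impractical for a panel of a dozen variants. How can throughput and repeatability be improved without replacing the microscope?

I'd work on the active fraction first, since only a few percent of your tethers yield data.

- Check that the forks are fully annealed and extendable in bulk, then vary loading time and nucleotide.
- Save helicase with narrow channels, short tubing and a 10 to 20 µL static loading incubation.
- Lengthen runs by trying lower salt or a compatible SSB. Free polymerase may help too, but it could exchange or stabilize the helicase, masking differences between variants.
- Automate scoring with fixed thresholds, subtract stuck-bead drift, and fit unbinned lengths above one cutoff.
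- Run wild type alongside variants on multichannel chips, using single-use aliquots.

With 10 to 15 exponentially distributed runs, sampling alone gives 25 to 30% error, so your days may not really differ. Screen variants in bulk, then collect about 100 events each for the interesting ones.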